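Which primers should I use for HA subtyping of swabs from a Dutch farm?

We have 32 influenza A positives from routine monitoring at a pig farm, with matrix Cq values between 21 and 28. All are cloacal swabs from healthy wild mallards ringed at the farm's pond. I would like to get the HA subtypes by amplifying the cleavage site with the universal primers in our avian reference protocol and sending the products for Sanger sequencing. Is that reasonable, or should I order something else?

Run the universal primers as your reference protocol specifies, with a positive control and a no-template control. Then purify the products, sequence both strands and compare them with recent avian HA references.

Those primers become a poor bet when the viruses belong to lineages they were not validated on. European swine influenza is the case to remember, because even strong pig swabs can mostly fail, probably from primer mismatch. There you would pool one short-amplicon pair for each circulating swine lineage.

Your swabs came from mallards, however. Duck viruses are what the avian protocol was built for, and the pond's location does not change that. A swine pool would cost design time and cover fewer of the subtypes that ducks carry. Your Cq values are also suitable for direct amplification.

Handle occasional blanks in the ordinary way, by checking inhibition and RNA quality, and bear in mind that overlapping peaks can mean a mixed infection. If you find H5 or H7, contact your national reference laboratory and follow the notification rules.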